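How can a rat's brain contain no clots a day after thousands were injected into its blood supply? Small fibrin clots do block its vessels at first, but are then removed by a route that remains uncertain. Only sections taken in the first hours are likely to catch them. More generally, what remains at the end of an experiment may say little about what happened during it.

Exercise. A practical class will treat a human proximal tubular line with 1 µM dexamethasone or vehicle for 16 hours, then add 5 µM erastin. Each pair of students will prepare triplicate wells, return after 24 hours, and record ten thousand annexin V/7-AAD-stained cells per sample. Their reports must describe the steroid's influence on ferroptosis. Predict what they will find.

Solution. Nobody observes the interval in which the response develops, so a difference could arise and be cancelled unnoticed. Adding erastin matches injecting the clots, an early excess of death with steroid matches the blockage, and accelerating death among controls removes the evidence, as clearance does. The class will miss the sensitization.

The comparison has a limit. Clots simply disappear, whereas this effect reverses, so an earlier visit must supplement the later one. Expect dexamethasone-treated cultures to show more death at 16 hours and less at 24, when the students would call the drug purely protective. The steroid lowers glutathione, but also induces ferritin through its receptor and reduces labile iron, which probably explains the late advantage.

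Stagger the plates to give 12, 16, 20 and 24 hours of erastin, each after the same pretreatment. For every time, calculate R, the viable fraction with steroid divided by that with vehicle. Report R below one as sensitization and above one as protection. Assign some pairs to measure glutathione, ferritin and labile iron at 16 and 24 hours, with steroid-only controls.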